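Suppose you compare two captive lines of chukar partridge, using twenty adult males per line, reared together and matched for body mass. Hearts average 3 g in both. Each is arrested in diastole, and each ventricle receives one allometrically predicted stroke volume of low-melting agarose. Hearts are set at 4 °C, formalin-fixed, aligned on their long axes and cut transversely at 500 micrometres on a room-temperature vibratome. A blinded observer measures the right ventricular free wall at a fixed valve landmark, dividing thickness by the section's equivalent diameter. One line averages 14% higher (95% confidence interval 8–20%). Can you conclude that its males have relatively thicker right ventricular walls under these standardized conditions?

We have a ratio of wall thickness to section diameter, so let's ask what could raise it by 14% without the walls really differing. Contraction and filling come first, because a thin right ventricular wall thickens when it contracts and thins when stretched. But every heart was arrested in diastole, and with body mass matched and heart mass equal, both lines received essentially the same volume. Equal volume need not mean equal pressure, which would matter if we were inferring dimensions in living birds. Our claim, though, concerns geometry at this standard fill.

Could the support fail during cutting? Low-melting agarose, once set, stays solid until roughly 60 °C or above, so we lose nothing at room temperature. Formalin can shrink tissue, but both lines were treated alike, and uniform shrinkage cancels when we divide one length by another.

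Next we consider the plane of section. An oblique cut inflates a flat wall's thickness by at most one over the cosine of the tilt, so we would need nearly 30 degrees, consistently in one line, to get 14%. Alignment on the long axis makes that implausible. With 500 micrometre slices we may miss the landmark by about 250 micrometres, which is small on a heart around two centimetres long and adds scatter already reflected in the interval.

Birds also have a muscular right atrioventricular valve, which we could mistake for free wall near its attachment. However, the fixed landmark puts us at the same anatomical level in every heart, and a blinded observer has no way to draw that boundary more generously for one line. Common rearing and the use of adult males remove the obvious differences in environment, sex and maturity.

We are left with little risk that the preparation produced a difference whose interval runs from 8 to 20%. Yes, we can conclude that males of this line have relatively thicker right ventricular free walls at that landmark under these conditions.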